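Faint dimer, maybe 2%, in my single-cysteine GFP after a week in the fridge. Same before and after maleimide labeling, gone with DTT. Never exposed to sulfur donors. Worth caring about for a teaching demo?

No, 2% is fine for a teaching demo. It is almost certainly an ordinary disulfide dimer formed by air oxidation in the fridge. Its cysteines are already bonded to each other, which explains why maleimide leaves it alone and DTT removes it.

Use the prep as it is. If you want a cleaner gel, add 50 mM DTT to the sample buffer after labeling, which removes the dimer and leaves the label attached. Skip boiling if students will be viewing GFP fluorescence in the gel. If the demo is still weeks away, add 1 mM EDTA to slow metal-catalyzed oxidation and freeze aliquots.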